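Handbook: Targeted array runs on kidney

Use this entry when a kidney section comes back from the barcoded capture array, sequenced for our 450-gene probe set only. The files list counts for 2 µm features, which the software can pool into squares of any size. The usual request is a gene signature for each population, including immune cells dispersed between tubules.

1. Pool at 10, 20, 30, 40, 60 and 90 µm, because the workable minimum probably varies with capture efficiency.
2. Normalize and fit about 100 independent components per width with FastICA. It disentangles cell types, so squares may contain several.
3. Count each component's genes loading at least three standard deviations from its mean. This exposes the one-gene components that sparse, cell-sized squares can produce.
4. Select a size safely larger than where those proliferate, with the anatomy you need still visible. Consider 40 µm first, since dispersed cells can retain multigene signatures there.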